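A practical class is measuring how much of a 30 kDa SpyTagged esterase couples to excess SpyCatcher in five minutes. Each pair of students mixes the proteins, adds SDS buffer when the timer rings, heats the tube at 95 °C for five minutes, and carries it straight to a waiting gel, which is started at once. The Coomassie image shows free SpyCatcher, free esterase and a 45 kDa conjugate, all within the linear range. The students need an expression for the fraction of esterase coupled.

A hasty ratio of raw band intensities would overstate coupling, because each conjugate molecule is heavier than a free esterase and binds more dye.

Suppose that a lane receives n moles of esterase, of which a fraction f is coupled. Staining is roughly proportional to mass, with a shared constant a. The conjugate intensity is then C = a × n × f × 45, and the free esterase intensity is U = a × n × (1 − f) × 30. Dividing each by its mass and taking the conjugate's share cancels a and n:

f = (C/45)/(C/45 + U/30).

This gives the fraction present when electrophoresis separated the partners. Equating it with the five-minute value requires that little conjugate formed in between. That assumption can fail when boiled samples containing both partners are stored, since coupling may resume, possibly through SpyCatcher refolding. Here the tubes went directly from the heat block to the gel, so there was no storage period. The students should apply the formula and report the result as coupling at five minutes.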